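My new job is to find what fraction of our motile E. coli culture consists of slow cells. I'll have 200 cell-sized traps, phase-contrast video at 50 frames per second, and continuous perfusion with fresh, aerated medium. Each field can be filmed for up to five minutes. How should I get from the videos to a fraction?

Starvation in the traps would be most people's concern, but perfusion takes care of that. The harder matter is that I want to sort individuals by a behaviour that can change while I watch. Averaging over a record blurs the difference between being inactive for a while and being inactive always.

Here, confined swimmers alternate between vigorous motion and long slow spells, possibly because the walls hinder flagellar bundling. One score per video would put some capable cells in the slow group, and I would overestimate it by an unknown amount.

So I'll start from each cell's fluctuation amplitude over time. I'll extract the mean trap intensity, slide a 5-second window along it, and divide each window's standard deviation by an empty trap's. After pooling the values with cells weighted equally, I'll look for two modes. If they appear, the threshold goes where two fitted, weighted Gaussians cross; otherwise I'll report the continuous distribution.

For each cell, q is the fraction of windows below threshold. As untested starting cutoffs, above 0.9 means persistently slow, below 0.1 persistently fast, and the rest switching. I'll report all three fractions with the recording length, and give mean q separately as time spent slow.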